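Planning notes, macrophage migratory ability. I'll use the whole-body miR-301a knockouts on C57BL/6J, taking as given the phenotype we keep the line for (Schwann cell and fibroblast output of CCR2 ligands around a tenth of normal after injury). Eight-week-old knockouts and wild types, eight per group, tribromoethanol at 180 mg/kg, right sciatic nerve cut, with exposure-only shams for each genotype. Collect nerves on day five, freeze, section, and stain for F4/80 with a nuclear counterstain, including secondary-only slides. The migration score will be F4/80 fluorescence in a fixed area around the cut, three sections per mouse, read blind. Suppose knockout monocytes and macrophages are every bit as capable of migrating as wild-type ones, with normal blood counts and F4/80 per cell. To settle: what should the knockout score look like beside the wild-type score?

I need to ask what puts F4/80 signal beside a cut nerve on day five. Much of it comes from blood monocytes recruited through CCR2, following ligands made largely by Schwann cells and fibroblasts. The score therefore depends on the strength of that signal as well as the cells' ability to move, and in these knockouts a major source is down by about 90%.

Could compensation close the gap? Resident macrophages proliferate, other attractants remain, and macrophages make some CCL2 themselves. They would have to replace most of the lost recruitment, or a tenth of the normal ligand output would have to be nearly saturating. Both seem unlikely, although they should soften the deficit. Normal blood counts and F4/80 per cell don't restore the cue, and shams can't correct a defect that appears after injury.

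I expect the knockout score to be clearly lower than wild type, probably still above sham and not necessarily tenfold lower, despite normal migratory ability. Reading that as a macrophage migration defect would be wrong. To test ability, I would compare chemotaxis towards the same CCL2 gradient, or co-transfer distinctly labelled knockout and wild-type monocytes into injured wild-type hosts.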